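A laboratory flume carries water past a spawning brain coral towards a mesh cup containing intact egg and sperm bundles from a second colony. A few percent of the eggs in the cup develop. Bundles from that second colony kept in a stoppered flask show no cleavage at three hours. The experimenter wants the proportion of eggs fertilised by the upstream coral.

Eggs meet two sperm sources, so total fertilisation is F = S + X, selfed plus outcrossed. Subtracting the flask assumes that it measures S. But selfing can start hours late, so a blank flask remains compatible with S = F. This delay is sparsely documented, so recheck at six hours.

Inheritance separates the terms, because only outcrossed offspring carry non-maternal alleles. Genotype both adults and n larvae, allowing for typing error. If k are outcrossed, k/n estimates X/F, giving X = Fk/n. Without genotypes, X lies anywhere from zero to F.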